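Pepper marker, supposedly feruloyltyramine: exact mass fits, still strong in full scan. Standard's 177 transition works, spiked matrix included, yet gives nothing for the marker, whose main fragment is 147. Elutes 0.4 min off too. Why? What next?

Your marker is very likely an isomer of feruloyltyramine. The spiked standard works, which rules out suppression or a bad transition, and both the retention time and the fragmentation disagree. The 177 ion is characteristic of feruloyl amides, whereas 147 points to coumaroyl. Moving a group from the acyl half to the amine half leaves the exact mass unchanged but shifts the acyl ion, so a transition built on the standard can miss the marker entirely. My best candidate is coumaroyl-3-methoxytyramine, with the methoxy group on the amine half. Cis-feruloyltyramine could explain the retention shift, but would still give 177.

I'd work through it in this order:

1. Acquire accurate mass MS/MS of m/z 314.139 for the marker and standard at about 10, 20 and 40 eV. Coumaroyl should give 147.044, followed by 119.049 and 91.054. Subtracting that acyl ion from the precursor leaves a neutral amine of 167.095, which fits methoxytyramine or an isomer. A 151.075 ion would support methoxytyramine, whereas the standard gives 121.065 from tyramine. If your 147 has a different accurate mass, drop the coumaroyl idea and work from that fragment's formula.
2. Check that 314 is the true precursor. Look for a heavier ion with the same elution profile, especially a hexoside at 476.19, and for 312.124 in negative mode. If the heavier ion tracks it and 314 falls relative to it with gentler source settings, you have an in-source fragment and should target the parent.
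3. Confirm that 147 follows the marker's peak shape, using a narrow isolation window. This guards against fragments from a coeluting compound.
4. Buy the candidate, or have it made by a simple amide coupling, then compare spectra and co-inject. You want a single peak, ideally on a second column chemistry too. If it doesn't match or isn't obtainable, isolate the marker for NMR, since MS/MS won't settle ring positions.

Meanwhile, add 314 to 147 at the marker's own retention time, optimise it on a rich extract and choose a qualifier from its spectrum. Keep the 177 transition too, as other pepper samples may contain genuine feruloyltyramine. Report relative areas as a putative coumaroyl amide, since the feruloyltyramine curve won't give valid concentrations. Protect extracts from light, as these amides isomerise readily. Your original group difference still stands, and only the name needs changing.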